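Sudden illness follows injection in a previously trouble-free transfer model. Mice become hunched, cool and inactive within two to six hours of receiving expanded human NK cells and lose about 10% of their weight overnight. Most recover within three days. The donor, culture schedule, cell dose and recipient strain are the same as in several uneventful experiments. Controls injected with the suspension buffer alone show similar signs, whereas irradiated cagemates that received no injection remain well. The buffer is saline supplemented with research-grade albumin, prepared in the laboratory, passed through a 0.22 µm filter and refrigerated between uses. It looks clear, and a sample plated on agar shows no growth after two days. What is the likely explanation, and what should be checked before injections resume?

The likeliest explanation is endotoxin in the buffer, either from the albumin or from bacteria growing during storage. Illness in buffer-only controls points away from the cells, and the timing, hypothermia and recovery all fit. Endotoxin passes through a 0.22 µm filter and causes neither cloudiness nor colonies. Less likely are another microbial contaminant or a formulation error.

Pause injections, quarantine the buffer and its ingredients, and check the following:

1. Review what changed, particularly the albumin lot, water source and age of the bottle. Check the albumin label for azide or other preservatives.
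2. Run an LAL or recombinant factor C assay on the used buffer, freshly dissolved albumin and saline separately, with spike recovery controls because albumin can interfere. The usual limit of 5 EU/kg allows about 0.1 EU per mouse, or 0.5 EU/mL in a 200 µL dose. Illness this marked should mean levels far higher. Positive fresh albumin implicates the lot, whereas a positive result in the stored buffer alone implicates preparation or storage.
3. Culture a larger volume by membrane filtration, at room temperature and 30 to 35 °C, for up to 14 days. Organisms that grow in a refrigerator can be missed on a two-day plate at 37 °C.
4. Measure pH and osmolality, expecting roughly 280 to 310 mOsm/kg, to catch a mixing error.

Whatever the results, switch to injection-grade saline with 0.5 to 1% clinical-grade human albumin, made on the day in pyrogen-free plastic. Plain saline is fine if cells are injected promptly. Use it for the final washes too. Refiltering or autoclaving will not rescue the old batch.

Before resuming, give the new buffer to two or three similarly irradiated mice and follow temperature and weight for 24 hours. If they also react, examine the syringes, shared supplies and injection procedure with your veterinarian.

Affected mice need warmth, fluids, softened food and veterinary review against your humane endpoints. Flag their data even if they recover, since the inflammation can alter NK activation and trafficking.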